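An untargeted LC-MS feature can have the formula of a familiar metabolite, a similar MS/MS spectrum and a convincing biological context, yet be a different compound. This happens in beer brewed from barley malt infected with *Fusarium culmorum*. A C19H18N2O3 feature (m/z 323.14 in positive mode) and serotonin are both higher than in beer from uninfected malt. The feature looks like the plant defense amide N-coumaroylserotonin, but it is not that compound. It elutes at a different time from the authentic standard and gives a fragment at m/z 131.05 where the standard gives 147.04.

That matters when you turn the feature into a targeted assay. The usual approach is to buy the presumed compound and choose precursor-to-fragment transitions from it. A transition detects only molecules that yield the selected fragment, so a method built on 323.1 → 147.04 could work well on the standard and miss the compound in the beer.

Amides of this family commonly break at the amide bond to give an acyl ion, which is 147.04 for coumaroyl and 131.05 for cinnamoyl, with one oxygen fewer. The beer compound is therefore likely a cinnamoyl amide carrying that oxygen on its amine half. Isomers share a precursor mass, so accurate precursor mass cannot reveal the difference, and overall spectral similarity can hide it. The amine may be an oxygenated serotonin, although another oxidized tryptamine would also fit. Coumaroylserotonin is excluded either way.

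Before fixing your transitions, record LC-MS/MS of m/z 323.14 in your extract with and without a spike of authentic N-coumaroylserotonin. Compare retention and the acyl ion specifically. A native peak that gives 131.05 and elutes apart from the spike is a different compound.

For that peak, the first thing to try is a transition taken from the sample's own spectrum, 323.1 → 131.05. Its sensitivity and selectivity in a targeted assay aren't established, so try it on beers from infected and uninfected malt before committing a sample series.

The mismatch is known in small-scale lager from heavily inoculated barley. Whether it extends to naturally infected malt, commercial beer, or other cultivars and *Fusarium* strains isn't established. Building a method on the standard is fine wherever the native peak matches it in both retention and diagnostic fragments.

By default, do not label this feature N-coumaroylserotonin on formula and spectral similarity alone. Plan your method around the fragments the sample itself gives, and where the acyl ion is 131.05, report a putative oxygenated cinnamoyl-serotonin derivative.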